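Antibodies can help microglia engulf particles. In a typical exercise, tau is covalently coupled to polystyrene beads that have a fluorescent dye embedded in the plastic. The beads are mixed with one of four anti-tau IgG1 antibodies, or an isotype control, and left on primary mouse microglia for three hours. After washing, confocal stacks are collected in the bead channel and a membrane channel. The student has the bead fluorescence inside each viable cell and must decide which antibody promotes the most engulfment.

The signal comes from dye sealed in polystyrene, which lysosomes cannot digest. An engulfed bead remains visible after its tau coat has been destroyed, so brighter cells have taken in more beads.

Analyse the experiment in the ordinary way. Subtract the background of bead-free cells, and use the membrane channel to exclude beads resting on the surface. Divide each antibody's internal fluorescence per viable cell by the isotype value from the same preparation. Repeat in independent preparations and rank the highest ratio first.

A different reading is needed when microglia spend hours in a low dose of insoluble tau and the protein itself is then immunostained. That signal represents uptake minus degradation. An antibody that engages Fcγ receptors can speed lysosomal clearance and leave cells dimmer than control, while an effectorless antibody lets tau accumulate. Ranking by brightness can then favour the poorest clearer.

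Digestion takes nothing away from the bead signal, so there is no reason to reverse this ranking. Report it as bead engulfment, since it does not reveal what became of the tau.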